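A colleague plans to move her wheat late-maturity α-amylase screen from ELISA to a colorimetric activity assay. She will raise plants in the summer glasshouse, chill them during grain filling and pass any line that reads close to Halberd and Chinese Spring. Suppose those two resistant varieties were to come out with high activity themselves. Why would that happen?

Summer chilling can induce the enzyme even in these tall standards, inflating the pass mark with either assay, and can reorder entries. This is established in one site's glasshouse, although laboratories' results differ. A larger temperature drop or faster grain development might explain it, but neither has been tested.

Her plan needs chilled and unchilled tillers of both standards, Hartog, Janz and a susceptible semi-dwarf in every run. If the standards rise, she should try a pass mark from chilled Hartog and Janz, provided both stay low and the susceptible line reads high.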